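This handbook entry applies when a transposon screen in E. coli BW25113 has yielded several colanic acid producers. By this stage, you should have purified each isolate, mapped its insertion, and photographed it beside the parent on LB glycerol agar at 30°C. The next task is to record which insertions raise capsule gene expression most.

People usually put the slimiest isolate first, but slime can depend mainly on how much polymer leaves the cells. A less mucoid isolate may have much higher expression.

1. Record appearance and mark expression as undetermined. Do not rank in reverse, because a causal link between activation and anchoring is unproven.

2. Grow isolates and parent in LB glycerol at 30°C. Collect exponential and stationary samples, since the order may differ between phases.

3. Centrifuge 1 ml for 10 minutes at 3,300 × g, and divide turbidity halfway down by the initial reading. This estimates the share of cells a routine harvest would lose, which anchored capsule can increase.

4. If cloudiness remains, check that it persists after dilution and that added wild-type cells sediment, to exclude viscous medium. Include the suspended cells in your RNA extraction.

5. Rank by *wza* RT-qPCR, normalized first to 16S rRNA and then to BW25113, because this measures transcripts directly. Add *rprA* to corroborate Rcs activation.

6. Verify that deleting *wcaJ* eliminates mucoidy and poor pelleting, which ties both to colanic acid.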